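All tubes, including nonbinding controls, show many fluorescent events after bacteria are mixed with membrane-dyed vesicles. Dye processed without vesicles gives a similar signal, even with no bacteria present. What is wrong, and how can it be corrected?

The dye is almost certainly forming particles of its own. Lipophilic dyes, especially PKH26 and PKH67, make aggregates that pellet with vesicles, register as events and can stain bacteria nonspecifically.

The cleanest fix is to switch to CFSE, starting at about 20 to 40 µM for 1 to 2 hours at 37 °C in protein-free PBS, then remove free dye by size exclusion. If you control the producer cells, a GFP-tagged vesicle protein avoids staining altogether.

If you need to keep the membrane dye:

- Titrate it down, trying 0.25 to 2 µM, and use the recommended salt-free diluent for PKH, since salt promotes aggregation.
- Clean up by density gradient flotation, accepting some vesicle loss. Pelleting and size exclusion both tend to retain large aggregates.
- Avoid quenching with serum or BSA, which can generate more fluorescent particles.

Run filtered buffer alone first to exclude instrument noise or carryover, then compare old and new dye-only preparations, with and without bacteria. Trigger on scatter or a spectrally separate bacterial DNA stain, and gate on bacteria. Dilute the samples too, since free particles passing the laser alongside a cell can mimic binding.

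Repeat the binding experiment once bacteria given the dye-only preparation look like unstained cells. Subtracting the background will not rescue the existing data, because dye aggregates differently when vesicles are present.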